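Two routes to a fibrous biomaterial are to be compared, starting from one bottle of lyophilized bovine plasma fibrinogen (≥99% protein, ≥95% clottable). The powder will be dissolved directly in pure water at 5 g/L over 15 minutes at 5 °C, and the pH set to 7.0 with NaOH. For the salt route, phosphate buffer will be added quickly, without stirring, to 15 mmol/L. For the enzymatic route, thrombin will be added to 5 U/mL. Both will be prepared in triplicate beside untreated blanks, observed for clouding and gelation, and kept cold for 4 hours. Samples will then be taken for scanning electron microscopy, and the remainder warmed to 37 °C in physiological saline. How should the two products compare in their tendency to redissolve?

The comparison turns on what holds each material together. Thrombin removes fibrinopeptides and exposes binding knobs, a permanent change that lets fibrin remain assembled in warm saline. Dilute phosphate cleaves nothing. It promotes association of intact fibrinogen through weak interactions favoured by cold and low ionic strength, so its effect should be reversible.

The powder itself might carry traces of thrombin and produce real fibrin in the salt arm. To erase the contrast, that contaminant would have to convert a substantial share of 5 g/L fibrinogen within 4 hours at 5 °C. Trace activity is very unlikely to manage this, and phosphate does not activate prothrombin. The untreated blanks contain the same contaminant and should reveal appreciable clotting, although their ionic strength differs. Prompt clouding on adding phosphate, with fluid blanks, would further favour salt-induced assembly.

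The thrombin preparation may also bring salts, which could cause some physical aggregation in such a weakly buffered, low-salt solution. Cold will slow the enzyme too. However, 5 U/mL is a generous dose, and 4 hours should allow extensive cleavage, with any remaining reaction accelerating on warming. Neither effect should leave this arm as merely aggregated fibrinogen.

Finally, the saline and warming do more than rinse the samples. They remove both conditions that favour the salt-induced assembly and return fibrinogen to a medium in which it is readily soluble. Fibrin tolerates those conditions even without factor XIII cross-linking, which should be limited without added calcium. Because the microscopy samples are taken separately, their fixation or drying cannot stabilise the material being tested.

The phosphate product should therefore largely redissolve in saline at 37 °C, while the thrombin product should persist as an insoluble clot. Similar fibres under the electron microscope would not imply similar stability.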